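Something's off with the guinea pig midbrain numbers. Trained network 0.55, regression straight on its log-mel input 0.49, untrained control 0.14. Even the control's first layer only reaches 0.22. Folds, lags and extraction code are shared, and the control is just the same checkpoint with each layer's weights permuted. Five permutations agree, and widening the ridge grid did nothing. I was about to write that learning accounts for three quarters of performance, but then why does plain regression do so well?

Your permuted control is probably broken as a baseline, so hold off on the three quarters claim. Midbrain responses are well described by spectrogram filtering, which makes 0.49 believable. The oddity is that one permuted layer loses so much of that information. Agreement across permutations only shows that the loss is systematic.

1. Most likely, permutation has destroyed information that an untrained network would keep. Small initial weights pass on most of their input, whereas trained weights are typically larger, and shuffling them may leave units silent or saturated. Stored batch normalization statistics are also a suspect, if you have them. Rebuild the control with the architecture's default initialization, using five seeds and identical preprocessing, and loading no trained weights or statistics. Its early layers should score near 0.49.
2. A few huge features may dominate the regression, which a wider ridge grid won't fix. Drop near-constant units and standardize the rest before any PCA.
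3. Random mixing followed by striding or pooling may simply discard useful detail. That would limit either control.

If the fresh network also falls far short, fit the first layer before and after each normalization, nonlinearity and pooling step, inspecting unit variances as you go. The linear output should come close to 0.49 if it is wide enough and unstrided, and the step where performance collapses is your culprit.

For now, report that the trained network improves on its input by 0.06, with a paired confidence interval. Then split your 0.41 gap: trained minus fresh is the benefit of training, and fresh minus permuted reflects your choice of control. Even with a healthy control, differences in correlation aren't fractions of performance.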